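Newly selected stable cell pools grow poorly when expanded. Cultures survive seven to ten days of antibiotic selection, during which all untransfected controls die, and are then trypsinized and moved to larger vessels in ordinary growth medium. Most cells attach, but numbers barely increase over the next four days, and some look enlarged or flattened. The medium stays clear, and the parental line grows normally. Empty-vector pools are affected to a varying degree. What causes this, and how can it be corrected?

The likeliest cause is that sparse, stressed survivors are being expanded too early and too thinly. Some are also probably arrested or senescent, which explains the large, flat cells and makes the pool look denser than its dividing population really is. Affected empty-vector pools point to the procedure rather than the insert.

Let survivors recover in the original vessel without antibiotic for three to five days, or until colonies are clearly expanding. Then trypsinize briefly and replate at 40 to 50% confluence, even if that requires a smaller well. Adding 30 to 50% filtered conditioned medium from healthy parental cells helps. Once growth resumes, restore antibiotic at about half the selection dose.

The next suspects are excessive selection and too few stable integrants. Use the lowest dose that kills parental cells within your selection window, starting 48 hours after transfection. If colonies are scarce, transfect more cells and linearize the plasmid, since transient expression can carry cells through selection without giving lasting resistance.

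To distinguish these, plate one pool densely and sparsely for a week. Faster growth in the dense well implicates density. A few colonies among flat cells in both wells indicate few healthy integrants, which often take over after two weeks of feeding. If pools still stall, test for mycoplasma and remake them with lentivirus or a transposon.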